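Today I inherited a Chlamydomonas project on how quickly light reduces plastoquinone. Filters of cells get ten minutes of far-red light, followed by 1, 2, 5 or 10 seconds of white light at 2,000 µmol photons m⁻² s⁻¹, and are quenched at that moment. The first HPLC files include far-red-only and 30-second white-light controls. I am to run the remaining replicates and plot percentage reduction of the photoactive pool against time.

My first question is whether the controls and samples draw on the same pool. They may not when Chlamydomonas spends minutes in visible light, because reduction can then pass the brief saturating reference, probably through exchange with stored plastoquinone. Here, every sample starts from the oxidized state and gets at most ten seconds of the reference light. There is no extra time for stores to contribute beyond what the reference includes, so ordinary scaling is appropriate.

I'll proceed as follows.

1. I'll load each glass-fiber filter with 10–15 million cells, illuminate it, and grind it in dry-ice-cold ethyl acetate under the same light. The quench needs careful timing with exposures this short.

2. For the oxidized endpoint, I'll use ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹ and confirm that 20 µM DCMU gives the same value.

3. For the reduced endpoint, I'll use 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. A parallel filter will get 5 µM DBMIB a minute before illumination to check saturation.

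4. I'll divide every extract and treat one portion with 5 mM NaBH₄. The ratio of untreated to treated plastoquinol signal gives F, the fraction of total plastoquinone that was reduced.

5. I'll calculate 100 × (F − F_ox)/(F_red − F_ox) using endpoints from the same strain and growth condition. Their separation may be only about 0.3, so their uncertainty belongs in my error bars.

If either endpoint looks doubtful, I can check it with two hours of darkness, using aeration for oxidation and anoxia for reduction. I won't rely on the fluorescence parameter qL for that.

The table will list F, both endpoints, and the spectrum, intensity and duration of the light. The figure will show percentage reduction of the photoactive pool against seconds of illumination, as requested.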